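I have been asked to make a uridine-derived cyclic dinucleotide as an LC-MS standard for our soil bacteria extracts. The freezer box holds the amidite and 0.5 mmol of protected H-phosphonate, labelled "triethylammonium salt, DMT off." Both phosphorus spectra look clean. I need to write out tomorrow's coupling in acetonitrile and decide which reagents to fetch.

I could cross out the acid step, since the DMT is gone. But that step may also be what gets this salt into acetonitrile. If I end up stirring a suspension, more pyridinium trifluoroacetate or a switch to ethylthiotetrazole is unlikely to rescue it. I'll keep the step after checking my protecting groups for acid tolerance.

My batch needs 6 mL dichloromethane, 90 µL water and 6 mL of 6% dichloroacetic acid in dichloromethane for 10 minutes, then 9 mmol pyridine. I'll strip the solvent and chase it three times with dry acetonitrile. I won't wash or purify anything, since the remaining pyridinium salt probably activates the amidite.

I want to see the residue dissolve in 1.25 mL dry acetonitrile. Only then will I add 0.65 mmol amidite in enough acetonitrile to reach 5 mL, with no activator. After 10 minutes at room temperature, it gets 1.5 mmol tert-butyl hydroperoxide for half an hour.

The precedent is slim, so before oxidizing I'll look for the phosphite triester near 140 ppm.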